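When does a changed signal exaggerate a changed process? The enzyme ACAT joins fatty acids to cholesterol, and is often assayed by feeding cells labelled fatty acid. An inhibitor lets cholesterol pile up nearby, so washing it out releases a burst of product that overstates the enzyme's recovery.

In yeast, fluorescent proteins report how active a promoter is. Mating pheromone can raise reporter protein per cell whichever promoter drives it, by an unknown mechanism. Raw brightness therefore inflates induction and can conceal repression.

The cases share a pattern: treatment alters something else that sets the signal's size.

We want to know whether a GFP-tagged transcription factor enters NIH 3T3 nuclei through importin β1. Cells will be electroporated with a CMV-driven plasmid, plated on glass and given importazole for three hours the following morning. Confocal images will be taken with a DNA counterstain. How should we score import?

Nuclear brightness likewise has a second input that treatment could shift, namely how much fluorescent protein the cell holds.

| Case | Wanted | Second input | Error |
|---|---|---|---|
| ACAT | Enzyme recovery | Nearby cholesterol | Reads high |
| Yeast | Promoter activity | General reporter level | Reads high |
| 3T3 | Nuclear entry | Total GFP fusion | May read low |

Dim nuclei could thus suggest a dependence that isn't there. The direction comes from HeLa blots, where three hours of importazole can lower transiently expressed protein, even in the cytosol. Laboratories differ, and imaging in 3T3 needs its own check.

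Treat a non-nuclear, CMV-driven GFP fusion in parallel. Measure background-subtracted intensity in both compartments, and divide the nuclear drug-to-vehicle ratio by the cytosolic one, which cancels a uniform decline. Require a value below one across at least three experiments, without similar nuclear loss in the control. Since the two fusions may respond differently, also blot drug and vehicle whole lysates for each.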